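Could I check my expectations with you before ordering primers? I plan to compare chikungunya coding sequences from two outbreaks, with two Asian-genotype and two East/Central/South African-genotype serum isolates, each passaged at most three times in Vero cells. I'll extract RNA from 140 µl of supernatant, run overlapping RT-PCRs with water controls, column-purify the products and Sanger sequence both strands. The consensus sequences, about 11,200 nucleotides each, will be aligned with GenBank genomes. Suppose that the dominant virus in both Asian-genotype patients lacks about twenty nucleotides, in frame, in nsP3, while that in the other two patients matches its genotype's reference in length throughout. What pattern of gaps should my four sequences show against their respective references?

Both Asian-genotype sequences should show one short gap in nsP3, probably 18 or 21 nucleotides, against a reference that retains that stretch. The two East/Central/South African sequences should align without gaps.

Could Vero passage create or erase such a difference? A new length variant would have to overtake the dominant virus within three passages, which is unlikely, and Sanger consensus largely ignores minor variants. Your isolates should therefore reflect what was in the patients. Losing six or seven codons leaves the downstream reading frame intact, and since the deleted form dominates, both strands should read cleanly across the junction. Go ahead and order primers in conserved sequence flanking nsP3's variable region.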